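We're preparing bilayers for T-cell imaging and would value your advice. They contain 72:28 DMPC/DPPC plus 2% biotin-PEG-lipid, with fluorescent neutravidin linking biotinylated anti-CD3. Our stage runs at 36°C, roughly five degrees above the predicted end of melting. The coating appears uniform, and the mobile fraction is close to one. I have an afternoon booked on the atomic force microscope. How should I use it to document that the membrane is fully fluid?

Most people would cite the phase diagram and scan protein-free lipid, but both can overstate fluidity. At your temperature, attaching neutravidin can apparently generate gel domains below optical resolution. Ligands move around them, leaving the mobile fraction high.

Spend the afternoon on a before-and-after pair. Hold the liquid cell at 36°C, capture fields around 3 µm across, introduce neutravidin at your experimental density, and repeat after about an hour. If patches appear, help exclude protein aggregates by warming and recooling, and by scanning coated pure DMPC.

Later, photobleach your mixture, nearby ratios and pure DMPC with matching support, anchors, loading and temperature. Use D = 0.224w²/t for a short, uniform circular bleach, where w is its radius and t the half-time. A modest but repeatable shortfall from the DMPC-rich plateau suggests obstacles.

Should your experiment require one phase, switch to a ratio well within that plateau. The gel interpretation rests on limited, indirect evidence, so establish the boundary on your own support.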